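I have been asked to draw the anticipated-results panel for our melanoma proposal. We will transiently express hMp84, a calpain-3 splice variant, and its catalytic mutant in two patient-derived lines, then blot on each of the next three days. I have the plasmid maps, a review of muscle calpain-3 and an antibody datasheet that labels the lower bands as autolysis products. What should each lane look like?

My first impulse is to draw a shredded wild type beside one heavy mutant band. But that borrows the muscle isoform's behavior and assumes that every cut is self-inflicted. The mutant keeps its cleavage sites, other enzymes may use them, and splicing may change the rate of autolysis. The datasheet settles nothing unless its label was tested with an inactive version of this variant in these cells.

For hMp84 in melanoma, I should draw substantial, roughly equal 84 kDa bands on day one. Both lanes get the same fragments, with a major one near 60 kDa, perhaps fainter in the mutant. The big difference belongs in the dishes, since essentially only the wild type reduces cell numbers and causes detachment. I will therefore add separate lanes for floating cells, along with empty vector.

The support for this is only qualitative, so my legend will call it a prediction. We will test it by comparing fragment signal divided by fragment plus full-length signal between constructs, and assay substrate cleavage separately.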